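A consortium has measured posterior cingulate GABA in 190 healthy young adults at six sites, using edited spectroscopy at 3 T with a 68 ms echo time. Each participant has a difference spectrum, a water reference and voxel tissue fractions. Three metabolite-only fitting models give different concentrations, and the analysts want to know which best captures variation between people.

Editing retains GABA (G), a roughly equal macromolecule signal (M) at 3.0 ppm, and an unexplained feature (X) at 3.2 ppm. Fitting divides these among fitted GABA (F), baseline (B) and residual (R). In areas, ignoring noise:

G + M + X = F + B + R.

The target is GABA+ = G + M, so the error is:

F − GABA+ = X − B − R.

With a flat baseline, a vanishing residual therefore means X has been counted as GABA. A rising baseline can instead remove real signal.

So plot the mean components for each vendor, and prefer fits that neither cover 3.2 ppm nor lift the baseline beneath 3.0 ppm, even if peaks remain. Ideally, give M its own Gaussian (3.0 ppm, 14 Hz full width at half maximum, two protons), keep B stiff, report the sum with GABA and reinspect.

Because grey matter is richer in GABA, contamination should weaken the correlation with grey matter fraction. Multiply each model's water-referenced, tissue-uncorrected estimates by global median/site median, calculate rank correlations without bivariate outliers, and bootstrap participants to compare them. Distrust a clearly weaker model, remembering that this is only a proxy for accuracy.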